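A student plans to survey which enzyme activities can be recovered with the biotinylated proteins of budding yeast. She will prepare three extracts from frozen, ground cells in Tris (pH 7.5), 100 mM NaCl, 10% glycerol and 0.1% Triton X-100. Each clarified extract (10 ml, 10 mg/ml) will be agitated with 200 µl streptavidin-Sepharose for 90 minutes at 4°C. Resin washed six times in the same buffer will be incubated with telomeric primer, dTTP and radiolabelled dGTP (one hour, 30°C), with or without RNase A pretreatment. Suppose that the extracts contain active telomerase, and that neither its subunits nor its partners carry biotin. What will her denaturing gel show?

Yeast has naturally biotinylated proteins, including acetyl-CoA carboxylase, pyruvate carboxylase and Arc1, so the resin will capture protein, but none of these extends a telomeric primer. Telomerase has no biotin link here and could remain only through carryover or nonspecific sticking. Six washes, each diluting roughly tenfold or more, remove the free enzyme, while salt and detergent limit adsorption of an already scarce complex.

Her gel should therefore be essentially blank for all three extracts, with no telomerase extension products, with or without RNase A. The primer is unlabelled and will be invisible. A known active telomerase fraction, giving short RNase-sensitive products, would confirm that the assay worked.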